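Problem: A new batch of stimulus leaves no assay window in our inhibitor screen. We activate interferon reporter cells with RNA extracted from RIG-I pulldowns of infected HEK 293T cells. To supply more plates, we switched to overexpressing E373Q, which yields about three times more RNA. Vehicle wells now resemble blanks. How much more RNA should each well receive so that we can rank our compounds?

Remake the stimulus with wild-type RIG-I, because tripling the dose is unlikely to help. E373Q cannot use ATP hydrolysis to release host RNA, which apparently occupies it in place of viral ligands. Its RNA is therefore essentially non-stimulatory, far weaker than a threefold dilution would make it. Confirm this against a dilution series of wild-type material and an irrelevant-protein pulldown. The mechanism is inferred, so measure viral RNA in inputs and pulldowns if the cause matters. Qualify future batches by reporter activity before screening.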